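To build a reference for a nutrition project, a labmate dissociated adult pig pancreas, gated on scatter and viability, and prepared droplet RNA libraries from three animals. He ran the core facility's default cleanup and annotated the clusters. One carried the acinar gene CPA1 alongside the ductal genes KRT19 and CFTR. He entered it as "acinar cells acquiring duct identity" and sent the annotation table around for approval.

This entry should read "suspected doublets" until tested. Acinar cells are joined to the duct system's terminal cells, and such pairs can survive both enzymes and gating. Default cleanup typically assumes a loading-based rate below 10%, whereas attachment can bring epithelial estimates to around 30%.

The most useful missing analysis is a comparison with an artificial mixture. For each pig, he should compute mean normalized acinar and ductal profiles and average them equally. He should then correlate the disputed cluster's mean with that mixture and with each parent, because pancreatic cells already share much of their expression. A best match to the mixture, at a working threshold of 0.99, supports doublets.

Removal also requires higher UMI and gene counts than both parents, no distinguishing genes, and concentrated DoubletFinder calls (expected rate 20%, pN = 0.25, pK swept per animal). Cell cycle scoring should come first so that dividing cells are spared. Afterward, he should merge the cleaned samples, repeat at 10%, and document the exclusions.

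If the cluster survives, his label still needs in situ evidence of both programs inside single cells.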